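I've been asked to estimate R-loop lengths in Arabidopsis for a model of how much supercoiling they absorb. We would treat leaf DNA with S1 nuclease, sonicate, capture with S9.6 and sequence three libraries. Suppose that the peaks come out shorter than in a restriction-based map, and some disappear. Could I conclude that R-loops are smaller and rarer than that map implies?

I would be sizing and counting objects after exposing them to something destructive. Removing excess material makes things look smaller, but so does eroding the objects themselves, and erosion could also take some out of the count.

Restriction fragments do exaggerate length. But S1 misplaces boundaries and weakens genuine peaks, perhaps because hybrids aren't safe from it. I couldn't separate those effects, and might give the modellers too little R-loop. So the conclusion wouldn't follow.

I need mung bean nuclease for this, since it trims away the displaced strand and cuts the junctions while mostly conserving the hybrid. I'll digest overnight at 37 °C with 5 U in 100 µl, and make a restriction library from the same DNA. If the two agree on loci and strands, I'll take lengths from the mung bean nuclease edges and report them as averages across cells.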